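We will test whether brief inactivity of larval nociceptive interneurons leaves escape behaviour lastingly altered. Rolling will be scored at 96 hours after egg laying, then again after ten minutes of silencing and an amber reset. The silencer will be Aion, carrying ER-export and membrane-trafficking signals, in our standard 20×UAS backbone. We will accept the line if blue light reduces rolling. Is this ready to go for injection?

The backbone has been chosen by habit, although its cargo has been modified to reach the cell surface more readily. When delivery improves, a customary dose can become excessive, and a test showing that the tool works will not reveal what it does at rest.

In this design, the first rolling score is meant to represent an undisturbed circuit. It is likely to be too low, and blue light could still lower it further, so the line would pass your test. You would then describe the after-effects of ten quiet minutes in a circuit that was abnormal from the start.

Please change the order before injection. The enhanced opsin requires less expression than its parent: 5×UAS silences these neurons, while 20×UAS impairs nociception without activating light, by a mechanism that remains unknown. Use pUAST-attB at attP2. Make the first acceptance test a comparison of dark-reared, retinal-fed larvae with parental and no-retinal controls. Only when those agree should you test silencing and reset, and raise expression only if the baseline is normal and silencing inadequate.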